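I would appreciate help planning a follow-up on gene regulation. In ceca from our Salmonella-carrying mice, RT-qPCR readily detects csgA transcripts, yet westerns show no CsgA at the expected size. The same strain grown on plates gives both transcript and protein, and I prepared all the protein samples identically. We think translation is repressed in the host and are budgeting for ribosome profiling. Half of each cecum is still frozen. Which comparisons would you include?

Calling this translational repression could send you after a mechanism for the absence of a protein that is actually there. CsgA assembles into curli, and the single acid treatment that dissolves plate-grown fibers can leave those in tissue trapped at the top of the gel.

Make your first comparison between zero, one and three treatments. For each, boil 50 mg of ground cecum in SDS sample buffer, pellet it and wash twice with water. One treatment consists of 500 µL of fresh 90% formic acid, added in a hood, followed by an hour at −80°C and 24 hours of lyophilization in acid-safe apparatus. Resuspend the final residue in sample buffer, spin, and run it immediately, unboiled. Include the wells in the transfer, and use uncolonized cecum as the specificity control.

Should repeated treatment convert well staining into a 15–17 kDa monomer and its dimer, the protein was present all along. Staining that persists only in the well warrants more treatments, as three are not proven sufficient for every sample. Reconsider profiling if both wells and bands are blank in several heavily colonized mice.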